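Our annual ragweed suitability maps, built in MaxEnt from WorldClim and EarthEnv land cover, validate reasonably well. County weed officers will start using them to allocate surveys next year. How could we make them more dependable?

The biggest gain would come from testing the maps against fresh field data. This season, have officers record presence, absence and effort at random sites across high, medium and low suitability. Afterwards, keep about a fifth of surveys random so the maps can't simply confirm themselves.

WorldClim and EarthEnv are static, and EarthEnv reflects cover from about two decades ago. Add current crop maps, road proximity and recent weather, since ragweed follows disturbance. EarthEnv scores also reflect agreement among source maps, so if suitability falls with nearly every class, check whether your top sites are just uncertain pixels where no class scores highly.

Check performance with spatial block cross-validation in ENMeval, tuning regularisation from 1 to 4, and use target-group background to offset roadside recording bias.

Give officers three priority classes, flagging uncertain areas and known infestations. Where ragweed is still spreading, a low score may only mean it hasn't arrived.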